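Add thrombin to a cell from a blood vessel's lining, and a fluorescent sensor for active Rho, a signalling protein, gathers at its bottom membrane. Extra DLC1, a Rho regulator, essentially abolishes this response. Yet whole-cell extracts still show efficient activation, because they include all the Rho that escaped suppression.

The difficulty is arithmetical. Even a dramatic change in one pool looks minor once it is counted together with pools that did not share it.

**Worked case**

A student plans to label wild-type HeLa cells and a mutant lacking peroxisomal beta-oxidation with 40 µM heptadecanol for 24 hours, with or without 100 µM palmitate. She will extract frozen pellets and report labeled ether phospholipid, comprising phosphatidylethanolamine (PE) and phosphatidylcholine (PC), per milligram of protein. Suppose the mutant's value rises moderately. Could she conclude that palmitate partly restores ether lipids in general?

Her value combines two chemical pools, much as the Rho extract combines spatial ones. A moderate rise could mean that both improved somewhat, or that one improved greatly. In these cells it is the latter. Ether PE, the counterpart of the bottom membrane, recovers almost fully, while ether PC is unchanged. Her conclusion would describe neither class. Comparison with supplemented wild type adds another distortion, because palmitate markedly lowers labeled ether PC there. Why the classes diverge is not established.

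She should resolve the measurement by head group. For each marker, she should normalize to the class standard and protein, then subtract the abundance in matched cultures without heptadecanol. Rescue is judged from the mutant's own increase in PE(O-39:7), with its level compared against both wild-type conditions. PC(O-37:4) is reported beside it as a secondary readout.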